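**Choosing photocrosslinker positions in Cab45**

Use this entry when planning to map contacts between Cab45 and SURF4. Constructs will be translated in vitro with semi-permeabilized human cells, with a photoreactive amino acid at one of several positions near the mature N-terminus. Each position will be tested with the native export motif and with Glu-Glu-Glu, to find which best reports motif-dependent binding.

A quick screen would credit the motif for differences between proteins that also differ by a sugar chain. In this system, Glu-Glu-Glu Cab45 loses its signal peptide but receives no glycan at the intact neighboring sequon.

1. Build each pair without that glycan, because this separates the motif's contribution from the sugar's. Placing the crosslinker at the acceptor asparagine achieves this. For positions outside the sequon, add Asn-to-Gln to both partners.
2. Assess proteinase K-protected material beside an untreated sample, because only membrane-enclosed chains tell you about ER processing.
3. Run any pair that retains the sequon with and without PNGase F on one long gel. Outcomes vary among laboratories, and certain acidic mutants remain glycosylated.
4. Confirm that wild type drops, which shows that the enzyme worked. An equal mutant drop means its glycan is present. A lesser drop or none, with digested bands level, means it is cleaved but missing a glycan.
5. Admit a sequon-bearing pair to the screen only if both partners are glycosylated. Screen all other positions as glycan-free pairs.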